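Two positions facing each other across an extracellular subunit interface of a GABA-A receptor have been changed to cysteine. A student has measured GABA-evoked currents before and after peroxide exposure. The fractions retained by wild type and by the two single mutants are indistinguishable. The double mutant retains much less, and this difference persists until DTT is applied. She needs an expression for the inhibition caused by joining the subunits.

Let R be current after treatment divided by current before, and suppose that independent effects multiply. Peroxide scales the native receptor's current by w, so R_wildtype = w. Oxidation of each added cysteine on its own contributes a factor a or b, giving R_single1 = wa and R_single2 = wb. The link contributes L, so R_double is approximately wabL. This is approximate because linking and side oxidation compete for the same thiols.

Solving gives L = R_double × R_wildtype / (R_single1 × R_single2).

Dividing by wild type alone yields abL. That exaggerates inhibition whenever peroxide suppresses current through an unpaired cysteine, pushing a or b well below one, typically without recovery in DTT. A large correction would call for a check with another reagent, such as 1 µM copper sulfate for about 40 seconds.

Here both single mutants retain the same fraction as wild type, so a = b = 1 and the familiar expression holds:

Inhibition = 1 − R_double / R_wildtype.

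She should apply it to her existing peroxide recordings and describe the answer as a reduction in whole-cell current, because the fraction of receptors linked is unknown.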